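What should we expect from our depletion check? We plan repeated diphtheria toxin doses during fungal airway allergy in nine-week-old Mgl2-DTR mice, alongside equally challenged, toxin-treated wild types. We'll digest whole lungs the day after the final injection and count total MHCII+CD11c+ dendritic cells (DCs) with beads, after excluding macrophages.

You're summing several populations, so it's worth asking whether one could grow enough to cover another's disappearance. That can happen with repeated CD11c-directed depletion in inflamed lung. There, CD64+ inflammatory DCs exceed control numbers, total and CD11b+ counts can stay level, and success has to be judged on XCR1+ cDC1s and Mgl2+ cDC2s.

Such complete masking needs gains as large as the losses. Your receptor is driven by Mgl2, however, and Mgl2-directed depletion does lower total lung DC numbers in this allergy model. Expect fewer DCs than in your wild types, though some will remain because not all express Mgl2. Go ahead with the total count and compare the group means as planned.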